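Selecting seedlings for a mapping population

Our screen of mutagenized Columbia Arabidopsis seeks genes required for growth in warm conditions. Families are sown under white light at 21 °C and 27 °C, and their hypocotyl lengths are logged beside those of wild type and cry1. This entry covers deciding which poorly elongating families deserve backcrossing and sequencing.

Wild type itself barely responds when warmed from germination in bright light without long nights, so normal families can look defective.

1. Match light to schedule to make defects visible. In long or continuous days, use about 10 μmol m⁻² s⁻¹, or 100 with four cool days before four test days. Short days can work at 150 without pre-growth.
2. Pilot both controls, because these values are thinly supported. Expect cry1's percent response to switch from above wild type's to below it with dimming or pre-growth.
3. Cross only families whose percent increase, 100 × (warm − cool)/cool, stays low on retesting. Check lengths, since tall baselines also lower it.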